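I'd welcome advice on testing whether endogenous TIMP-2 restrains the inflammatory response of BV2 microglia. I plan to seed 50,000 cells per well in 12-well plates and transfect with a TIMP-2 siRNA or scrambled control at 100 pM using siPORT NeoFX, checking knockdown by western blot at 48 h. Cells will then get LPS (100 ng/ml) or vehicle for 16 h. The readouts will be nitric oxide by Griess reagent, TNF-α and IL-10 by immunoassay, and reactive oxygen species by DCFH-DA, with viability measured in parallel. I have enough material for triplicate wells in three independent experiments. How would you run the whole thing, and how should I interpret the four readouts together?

I'll start with what I would see if TIMP-2 did nothing. The two siRNA groups should match, unless the targeting sequence also silences something else. Partial-match silencing falls steeply with dose, so at 100 pM I doubt it would produce a large, coordinated inflammatory shift. A scrambled control cannot exclude it, but a second sequence would readily confirm a positive result.

Could a real effect be hidden? The dose is roughly a hundredth of the usual one, so knockdown may be weak, although the planned western will reveal that. TIMP-2 is also secreted, so protein released earlier can linger until the medium is changed.

Then I ask what makes each signal. Griess detects accumulated nitrite and the immunoassays detect accumulated cytokine, so all three scale with cell number. DCF reflects general oxidation, along with dye loading and nitric oxide-derived oxidants. A 10% difference in viable cells couldn't explain a doubling, and the parallel viability measurement should expose larger differences.

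I would go ahead, first checking that 100 pM gives roughly 70% knockdown or better and titrating upwards only if needed. At 48 h, I would replace the medium with identical low-serum, phenol red-free medium containing LPS or vehicle. After 16 h, I would split the cleared supernatant between Griess and the immunoassays, then load the washed cells with DCFH-DA for about 30 minutes. Parallel wells would supply viability and endpoint knockdown. I would normalise to viable cells and test the siRNA-by-LPS interaction across the three experiments.

Higher nitrite and TNF-α, reproduced with a second siRNA, would support restraint by TIMP-2, with DCF as supporting but not independent evidence. Lower IL-10 would strengthen that reading, while higher IL-10 could be feedback. Increases with vehicle would suggest basal restraint, and DCF alone would be insufficient.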